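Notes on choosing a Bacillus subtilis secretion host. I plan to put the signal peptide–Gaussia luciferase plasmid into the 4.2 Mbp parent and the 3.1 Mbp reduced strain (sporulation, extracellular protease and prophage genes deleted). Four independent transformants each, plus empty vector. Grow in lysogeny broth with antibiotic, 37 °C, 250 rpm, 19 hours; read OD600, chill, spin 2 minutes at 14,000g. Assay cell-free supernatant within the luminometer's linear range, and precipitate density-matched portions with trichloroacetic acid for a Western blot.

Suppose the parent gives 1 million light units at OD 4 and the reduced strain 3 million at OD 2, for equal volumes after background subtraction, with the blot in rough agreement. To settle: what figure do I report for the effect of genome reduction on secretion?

I'll report about sixfold more secreted luciferase per unit of cell density, alongside threefold more per volume of culture. The parent gives 0.25 million light units per OD unit and the reduced strain gives 1.5 million. I'll calculate this for each transformant and give the mean and spread of the four.

Could the reduced strain simply be bursting and spilling its luciferase? Some lysis by 19 hours is plausible, especially without extracellular proteases. For spillage to explain the extra 2 million light units, though, the cells would need to hold a large store of active enzyme. Gaussia luciferase depends on five disulfide bonds, which form poorly in the reducing cytoplasm, and the signal peptide sends it out for folding soon after it is made. Burst cells should therefore release mostly inactive precursor, contributing little light. Leakage is an unlikely explanation for a gain this large.

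The readings are background-subtracted and within the linear range, and a roughly sixfold stronger band from density-matched samples supports there being more protein in the medium.

The figure describes enzyme accumulated by harvest, so it includes any benefit from reduced degradation. My wording will be: "At 19 hours, the reduced strain yielded about sixfold more extracellular luciferase activity per final OD600 than its parent, and threefold more per millilitre." The reduced strain is the better host for this protein.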